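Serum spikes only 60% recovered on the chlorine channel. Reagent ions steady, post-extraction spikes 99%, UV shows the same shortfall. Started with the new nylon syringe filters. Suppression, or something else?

The analyte is most likely adsorbing to the nylon filters. Suppression is effectively ruled out, because UV sees the same loss, the reagent ions are steady and post-extraction spikes recover fully.

To confirm it, split one spiked extract, filter half and only centrifuge the rest. Recovery near 100% in the centrifuged half and 60% in the filtered half settles it. Use your lowest spike level, where adsorption shows most.

I would try the fixes in this order:

- Skip filtration and spin at about 15,000 g for 10 minutes, with a guard column to catch any remaining particles.
- If you need to filter, go back to the previous type, or try hydrophilic PTFE or regenerated cellulose in a 4 or 13 mm size. Check recovery and run a filter blank for chlorine background.
- If you must use nylon, filter while the extract is still high in organic solvent and discard the first 0.5 to 1 mL, checking that recovery has levelled off.

This assumes your post-extraction spikes were added after filtration. If they also passed through the nylon, or the centrifuged half is low too, look earlier for analyte lost with the protein pellet or during dry-down. Spiking before and after each step will locate it.

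Rerun any samples that went through these filters, since adsorption varies too much with concentration for a correction factor.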